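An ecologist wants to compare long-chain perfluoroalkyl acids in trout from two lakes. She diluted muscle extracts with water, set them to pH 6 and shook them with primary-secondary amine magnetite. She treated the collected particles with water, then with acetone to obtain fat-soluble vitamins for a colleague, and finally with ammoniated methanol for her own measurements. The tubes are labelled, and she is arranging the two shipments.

Where the acids end up depends on how they partition at each step. For sorbent mass M, liquid volume V and distribution coefficient K, the bound amount is KMC and the dissolved amount is VC, where C is the liquid concentration. The proportion released is therefore V / (V + KM).

In water at pH 6, positive charge and hydrophobic attraction apparently combine to make K large. A weak anion-exchange cartridge keeps K large in neutral organic solvent too, which is why it needs base. With this magnetite, acetone alone makes KM small relative to V, releasing most long-chain PFAS in about half a minute. Ammoniated methanol can recover only what is left, so both lakes could look misleadingly clean.

She should send the acetone for PFAS analysis in fluoropolymer-free containers. The vitamins probably share that fraction, so her colleague needs a measured portion or fresh tissue.

This reasoning extends one laboratory's milk findings. Before shipping, she should process blanks and spiked trout, add labelled standards after elution, and calculate 100 × (found − unspiked) / added for each fraction, allowing for aliquots.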